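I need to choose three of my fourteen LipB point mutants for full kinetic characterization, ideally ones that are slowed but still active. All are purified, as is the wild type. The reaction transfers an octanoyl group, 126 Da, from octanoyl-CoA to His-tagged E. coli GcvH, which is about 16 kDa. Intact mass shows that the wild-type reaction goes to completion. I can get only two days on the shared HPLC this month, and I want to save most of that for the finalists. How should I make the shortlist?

Rank the mutants on 12% SDS-PAGE, where octanoyl-GcvH runs visibly ahead of apo-GcvH. The tiny mass gain suggests that such a gel would be useless, but this small acidic protein binds SDS poorly and does not migrate according to mass. Getting the direction right matters most, because taking the upper band as product would reverse your ranking.

1. Mix apo protein with your completed wild-type reaction, and find a load and run length that resolve two bands.
2. Incubate each enzyme at 5 µM with 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. Include wild-type and no-enzyme reactions.
3. At 5, 10, 20, 30 and 120 minutes, quench aliquots in SDS loading buffer to 1× final.
4. Score each lane as lower / (upper + lower), leaving out LipB. The shift is established only qualitatively, so check your scoring against known mixtures.
5. Pick three mutants that lag behind the wild type early but clearly build up the lower band by two hours.

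Confirm their product by intact mass, and spend your HPLC days on their kinetic constants.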